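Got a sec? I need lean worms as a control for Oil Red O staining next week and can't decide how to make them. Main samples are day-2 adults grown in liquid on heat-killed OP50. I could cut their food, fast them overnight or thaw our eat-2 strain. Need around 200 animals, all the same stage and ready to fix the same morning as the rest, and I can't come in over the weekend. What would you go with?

I'd fast them overnight. You can split them from your main culture the day before fixing, so they're the same age and stage with no extra weekend work. Cutting food during growth slows and desynchronizes worms, and on heat-killed OP50 you might get no adults at all. Heated bacteria are poor food for larvae, so even a half ration can send them into dauer arrest. The eat-2 strain grows slowly and is unlikely to recover from a thaw and expand in time.

On day 1 of adulthood, take 400 to 500 worms to allow for losses. Wash three times by gravity settling, let them clear their guts for 30 minutes, then wash again. Put them in your usual medium without bacteria, at the same temperature, density and shaking, and with FUdR if the others have it. Aim for 18 to 24 hours, since a short fast may give only a modest drop. A little Triton X-100 (0.01%) in the washes stops them sticking to the plastic.

For timing at 20 °C, L1s fed on Monday morning would be split Thursday and fixed Friday, but only if they reach adulthood in three days. If yours take nearer four on heat-killed food, start L1s on Friday with ample food, check the stage on Monday, and expect to split Tuesday and fix Wednesday. Either way, scale up the culture for the extra worms, keeping your proven ration and density.

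The main catch is that fasted adults hold their eggs, which can hatch inside if you aren't using FUdR. In that case, keep the fast to 12 to 16 hours and exclude any bagged animals. Embryos also stain strongly, so measure the anterior intestine just behind the pharynx, where retained eggs won't hide the difference. Fix and stain both groups together with the same freshly filtered dye, and image at identical settings.

If you have spare adults this week, try the fast on them first. Should bagging be a problem, move worms to about a tenth of the usual food instead, starting just after the final molt, when they can no longer arrest as larvae. I'd only thaw eat-2 if you want a genetic control for later experiments.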